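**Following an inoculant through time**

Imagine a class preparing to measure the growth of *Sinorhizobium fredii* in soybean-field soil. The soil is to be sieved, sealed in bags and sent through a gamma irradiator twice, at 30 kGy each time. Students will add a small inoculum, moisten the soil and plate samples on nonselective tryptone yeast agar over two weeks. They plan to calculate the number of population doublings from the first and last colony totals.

Doublings calculated straight from these totals could describe a mixture of organisms. Even two large gamma doses can leave viable bacteria, such as *Deinococcus*, in soil, although how widely this occurs is unknown. Each foreign colony raises the total above the true count of recoverable inoculant.

The class should incubate moistened soil without inoculum under identical conditions and plate it on the same agar on days 0, 7 and 14. Plates that are still clear after at least a week justify using the totals, with a stated detection limit.

Where colonies emerge, the soil should be autoclaved and checked again. Within a few days before inoculation, portions equivalent to 40 g dry are placed in their final 500 mL glass bottles, screw caps loose, and all are heated once at 123°C and 17 psig for 20 minutes. Another option is a selective medium on which control soil gives no growth.

A class unable to run controls should autoclave the soil, identify representatives of all colony types, and calculate doublings from the *S. fredii* colonies alone.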